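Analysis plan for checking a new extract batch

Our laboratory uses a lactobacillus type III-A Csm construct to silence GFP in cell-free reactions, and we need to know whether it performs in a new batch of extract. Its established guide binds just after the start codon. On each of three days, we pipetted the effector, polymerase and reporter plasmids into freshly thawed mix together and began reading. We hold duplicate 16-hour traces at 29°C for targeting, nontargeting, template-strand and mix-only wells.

A hasty verdict based on raw brightness could mistake a weak extract for strong silencing. We will therefore judge the targeting wells against controls from the same batch and day, as usual.

Csm assays can also mislead when the complex is expressed before the reporter arrives. That schedule helps Cascade but can leave active Csm showing no repression, as can a target late in the transcript. Our plasmids entered the mix together, and the guide is an established early one. Neither concern applies, so the existing plates can be analyzed without additional timing experiments.

1. We will inspect the traces for bubbles, evaporation and failed loading, and document any exclusions before comparing guides.
2. We will confirm that nontargeting fluorescence rises well above the mix-only blank. Without that signal, a ratio would be unreliable.
3. We will average each pair of wells at 16 hours. Each day will count as one independent experiment.
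4. For each day, we will obtain relative expression from (targeting − blank)/(nontargeting − blank). A value of one means no repression, and zero means background fluorescence.
5. We will put the template-strand readings through the same calculation. They should lie near one, and a marked drop will prompt a check of DNA preparations and guide identity.
6. We will compare the three targeting ratios with the three template-strand ratios using Welch's t-test, and show the individual values with their means.

The batch will be accepted for this assay if repression is reproducible and the controls behave as expected. Otherwise, we will hold it back and rerun the same DNA beside the previous batch. Acceptance will mean only that the construct represses in this extract. These readings cannot identify which nuclease activity causes the repression or demonstrate activity in living lactobacilli.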